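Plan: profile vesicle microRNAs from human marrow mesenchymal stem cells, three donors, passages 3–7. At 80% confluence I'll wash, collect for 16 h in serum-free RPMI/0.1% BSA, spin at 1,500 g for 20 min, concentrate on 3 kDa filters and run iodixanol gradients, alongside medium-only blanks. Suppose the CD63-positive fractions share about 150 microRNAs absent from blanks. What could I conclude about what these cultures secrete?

Your blanks cover BSA and reagents, but would miss serum carried over on the cells, if you expand them in serum. Roughly, growth medium might hold a billion vesicles per millilitre, which thorough washing cuts a thousandfold or more, against perhaps tens to hundreds of millions released per millilitre overnight. Adsorbed serum could explain a few weak hits, but hardly most of 150.

The filters also retain albumin and free RNA-protein complexes. A fiftyfold concentration gives about 50 mg/mL BSA, which is manageable, and iodixanol separates most soluble protein from vesicles, although some carriers will overlap.

Finally, 1,500 g leaves small apoptotic fragments behind. These cells generally tolerate 16 hours without serum, so debris is unlikely to dominate, though viability at harvest is worth recording because dying cells shed disproportionately.

You could reasonably conclude that these cultures release a shared set of about 150 microRNAs that co-fractionate with CD63-positive vesicles under your serum-free conditions. That is a sound vesicle-associated profile. Claiming that they lie inside vesicles would need protease and RNase treatment with and without detergent, and claiming selective export would need matched cellular profiles.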